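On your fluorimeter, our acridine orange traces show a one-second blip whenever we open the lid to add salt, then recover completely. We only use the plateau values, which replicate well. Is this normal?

Yes, that's normal. Opening the lid either lets room light reach the detector or briefly trips a protective shutter, depending on the instrument. Since the signal recovers completely and your plateaus replicate, your measurements are fine as they are.

For routine runs:

1. Mark each addition time so the blip is easy to identify and explain in a figure legend.
2. Average each plateau over a consistent window, such as 10 to 20 seconds, once the lid is closed and the signal has settled.

If you later want initial rates, add the salt through an injection port, if there is one, with the stirrer running, so you capture the first few seconds.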